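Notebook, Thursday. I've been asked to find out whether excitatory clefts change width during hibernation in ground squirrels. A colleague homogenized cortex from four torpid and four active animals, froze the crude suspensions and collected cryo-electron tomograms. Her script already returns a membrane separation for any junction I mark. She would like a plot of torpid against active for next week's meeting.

First I must sort the junctions by whether the postsynaptic membrane closes on itself or has free edges, inspecting the full depth of each tomogram before running the script. Anything I can't follow goes in an undecided group. A healthy-looking density won't settle the matter.

The reason is that open remnants can lie roughly 8 nm farther from the terminal than closed compartments, which tend to preserve intact spacing. Torpid tissue might simply tear differently. If the open share rose from a quarter to three quarters, my overall mean would climb about 4 nm with no change in the living animal.

So the plot will show closed and open means for each squirrel, with counts, and the hibernation comparison will rest on the closed ones.

I'm borrowing this expectation from limited rat data, and buffer may matter. I'll see whether the gap between classes recurs across animals, and ask for intact squirrel synapses to measure with the same landmarks. Should both classes miss that reference, I'll examine solutions, tissue source and script settings.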